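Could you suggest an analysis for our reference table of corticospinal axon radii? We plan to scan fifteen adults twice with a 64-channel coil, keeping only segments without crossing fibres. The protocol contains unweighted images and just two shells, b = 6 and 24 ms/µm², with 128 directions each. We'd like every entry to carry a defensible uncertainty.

Your only built-in check sends new data through the same assumptions. Errors in those assumptions recur faithfully, so the uncertainty comes out too small. People sizing long DNA repeats meet this when they reinject one PCR product: the peaks hold still, although a fresh reaction can move them.

What you would be reusing is the assumption of one axonal compartment, and your table could overstate axon size with impressive precision. Fortunately, your shells give two radii, from the spherical mean and the spherical variance, which must coincide under that assumption. They can be individually repeatable and still disagree. Glia are one possible reason. Somas drop out of the variance, but in simulations glial processes push up both radii, typically the mean-based one further.

Calculate both from segment-averaged signals, aiming for a signal-to-noise ratio of at least 100. Lacking low shells, try parallel diffusivities from 2.0 to 2.6 µm²/ms. Test the paired differences, and simulate your noise, which can mimic a gap. Wherever an unexplained offset persists, tabulate both values under "effective MR radius", noting that they may not reflect axons alone.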